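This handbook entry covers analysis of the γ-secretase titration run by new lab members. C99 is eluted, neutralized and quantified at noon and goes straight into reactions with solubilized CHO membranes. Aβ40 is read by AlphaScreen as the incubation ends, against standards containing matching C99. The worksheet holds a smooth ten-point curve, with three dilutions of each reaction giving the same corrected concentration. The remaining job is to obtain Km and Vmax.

Low-substrate readings can mislead when C99 has been stored frozen, especially beyond a week. This substrate went directly from purification into the assay, and the samples dilute proportionally, so analyze the data as usual.

1. Convert the corrected Aβ40 concentrations to rates, because the model describes velocity.
2. Fit all ten points to v = Vmax[S]/(Km + [S]), since there is no reason to distrust the lower ones.
3. Report Vmax and apparent Km for Aβ40 with confidence intervals, naming the product because its share of cleavage varies with substrate.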